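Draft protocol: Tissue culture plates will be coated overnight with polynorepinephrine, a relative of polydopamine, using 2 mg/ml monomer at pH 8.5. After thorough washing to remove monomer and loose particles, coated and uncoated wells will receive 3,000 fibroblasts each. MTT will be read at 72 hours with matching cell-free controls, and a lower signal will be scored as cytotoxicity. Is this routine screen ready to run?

Comments: Leftover monomer is the usual suspect, and the washing addresses it. However, the protocol reads a shortfall in a growing population as damage. Healthy cells that divide less often also leave a smaller total, and one late measurement cannot tell the two apart. This screen could therefore reject a coating that kills nothing.

On surfaces that already suit cells, polydopamine can increase attachment while slowing division, giving a higher signal initially and a lower one over 24–72 hours. Activity per cell is unchanged, and the effect needs contact with the coating. The cause is unknown and laboratories disagree, so for this related polymer it is only a suspicion. Check it before scoring toxicity:

1. Read coated and uncoated wells at 6, 24, 48 and 72 hours, including polydopamine for comparison.
2. Measure DNA in parallel wells, and divide blank-corrected signal by cell number.
3. Assess division with EdU and death with a membrane-integrity stain.
4. If there are fewer cells and less EdU labelling, with normal activity per cell and no excess death, report slowed proliferation.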